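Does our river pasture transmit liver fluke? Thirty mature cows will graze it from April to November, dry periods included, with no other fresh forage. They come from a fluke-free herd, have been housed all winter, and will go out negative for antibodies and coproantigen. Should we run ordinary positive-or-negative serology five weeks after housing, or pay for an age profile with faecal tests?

**Best answer:** You needn't fear testing too early, since antibodies appear within two to four weeks.

Using older animals to judge their present surroundings can go wrong, because lasting traces of earlier exposure come along with them. With fluke, untreated infections from heifer days can apparently leave many cows positive years later, making innocent grazing look guilty.

That requires an infection or antibodies to be carried through the gate, however, and your cows will enter with neither. Any that become positive will have seroconverted during a season with just one source of grass. Run the ordinary serology as planned, and take clear positives as evidence of transmission on the river pasture.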